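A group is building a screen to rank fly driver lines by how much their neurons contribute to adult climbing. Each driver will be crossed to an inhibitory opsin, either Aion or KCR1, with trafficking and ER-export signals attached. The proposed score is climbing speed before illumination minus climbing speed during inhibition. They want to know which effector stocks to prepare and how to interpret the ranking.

First compare each unlit, retinal-fed cross with driver-only and effector-only controls. To see why, call normal speed N, inhibited speed S, and any deficit caused by unlit opsin D. The score is (N − D) − S, which understates the desired N − S by D. Only the controls reveal D.

Strong expression can make D substantial, depending on the protein. Therefore start Aion at 5xUAS, since 20xUAS can impair baselines, but start KCR1 with its validated 20xUAS lines. Aion's evidence covers one larval neuron type. Wherever D appears, exclude stray light, close Aion with 595 nm light, and lower expression if it remains.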